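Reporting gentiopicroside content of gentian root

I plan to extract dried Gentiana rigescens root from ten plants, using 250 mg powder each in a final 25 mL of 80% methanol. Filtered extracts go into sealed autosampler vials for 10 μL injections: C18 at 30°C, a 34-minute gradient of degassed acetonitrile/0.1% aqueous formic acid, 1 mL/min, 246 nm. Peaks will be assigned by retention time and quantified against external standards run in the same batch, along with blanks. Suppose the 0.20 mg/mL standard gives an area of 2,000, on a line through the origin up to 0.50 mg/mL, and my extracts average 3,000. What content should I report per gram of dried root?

My first question is whether drift could make me integrate the wrong peak or misjudge its area. With a thermostatted column, degassed solvents, sealed vials and standards in the same batch, I'd expect retention shifts of seconds and area variation of roughly 1–2%. Day-to-day changes are absorbed by the calibration, and neither effect would materially move the result.

I also wonder about coelution, which retention time alone cannot exclude. However, gentiopicroside is normally the dominant peak in this root, and a neighbour would have to contribute about 300 area units to cause a 10% error. That seems unlikely on a 34-minute gradient.

The standard gives 10,000 area units per mg/mL, so an area of 3,000 corresponds to 0.30 mg/mL, comfortably within the linear range. Injection volume cancels because it is the same for standards and samples. The 25 mL extract therefore holds 7.5 mg, from 0.250 g of powder. I'd report a mean of 30 mg gentiopicroside per gram of dried root, or 3.0% by weight, with the standard deviation across the ten plants.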